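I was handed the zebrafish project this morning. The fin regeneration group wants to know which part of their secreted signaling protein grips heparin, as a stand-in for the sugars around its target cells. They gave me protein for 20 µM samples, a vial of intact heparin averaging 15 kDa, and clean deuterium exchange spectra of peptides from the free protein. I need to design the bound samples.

Above all, I must keep heparin scarce, starting at five proteins per chain. That means 4 µM chains, or 0.06 mg/mL. Saturation is tempting, but each chain recruits multiple proteins, and even equal molarity can mask the whole surface and wreck peptide recovery. I will label for 20 seconds at 5:1, at 2:1 and without heparin, because local differences may disappear later. Then I will titrate toward the least heparin that reproducibly protects a distinct patch. Reports disagree on this behavior, so I will check coverage and uptake at every level.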